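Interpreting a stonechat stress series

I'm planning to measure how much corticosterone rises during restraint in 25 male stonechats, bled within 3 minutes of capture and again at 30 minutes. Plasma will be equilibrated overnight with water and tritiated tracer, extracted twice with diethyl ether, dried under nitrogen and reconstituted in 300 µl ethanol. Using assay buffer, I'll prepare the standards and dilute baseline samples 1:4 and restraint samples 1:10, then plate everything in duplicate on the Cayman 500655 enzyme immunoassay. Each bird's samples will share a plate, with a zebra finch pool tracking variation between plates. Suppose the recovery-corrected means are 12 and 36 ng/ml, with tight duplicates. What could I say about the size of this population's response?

A competitive immunoassay reads anything that reduces tracer binding as extra corticosterone, so samples and standards need to behave alike. Here the standards are in buffer, while baseline samples contain 25% ethanol and restraint samples 10% before the other reagents are added. Baselines also carry 2.5 times as much co-extracted lipid. That much ethanol can plausibly disturb antibody binding, and because dilution differs by time point, the error won't cancel within birds. Recovery correction, tight duplicates and the finch pool wouldn't expose it.

You could say that corticosterone very probably rose, but you couldn't yet defend a threefold or 24 ng/ml response. Inflated baselines are the likelier error. For illustration, if interference added 6 ng/ml to both means, the true rise would be fivefold.

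Before running the birds, reconstitute the dried extracts in assay buffer. Check that serial dilutions of pooled stonechat extract parallel the standard curve and that added corticosterone reads correctly at both dilutions. Then use one validated dilution for both bleeds if the range allows.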